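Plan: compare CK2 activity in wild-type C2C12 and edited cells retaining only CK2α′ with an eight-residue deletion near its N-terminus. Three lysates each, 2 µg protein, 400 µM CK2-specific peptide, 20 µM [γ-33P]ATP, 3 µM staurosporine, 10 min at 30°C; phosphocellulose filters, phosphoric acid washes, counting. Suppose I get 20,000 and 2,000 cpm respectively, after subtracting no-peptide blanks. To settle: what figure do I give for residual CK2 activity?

I'll follow the edited kinase from the cell into the tube. It is released, diluted, held on ice and then warmed for ten minutes with ATP and peptide. Its N-terminal segment normally helps hold the active conformation, so the deletion could make it more fragile or somewhat more sensitive to staurosporine. Still, CK2 is unusually resistant to that inhibitor, and the incubation is short and mild. To turn even half-normal activity into a tenth, the mutant would need a selective fivefold loss during the assay. Nothing here points to that, and losing all CK2α already explains a large fall.

Next it meets a short acidic peptide in place of a folded protein. Could that misrepresent it? Some proteins depend on CK2β or on docking contacts, so individual substrates may fare differently. But CK2 mainly recognises the acidic residues around the target serine, and both free subunits and holoenzyme phosphorylate such peptides. The deletion lies outside that recognition site, and 400 µM peptide should soften modest affinity changes. I see no reason to expect a severalfold bias peculiar to the peptide.

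Could the remaining counts belong to other kinases? The blank removes phosphorylation of lysate proteins, while the selective peptide and staurosporine leave little room for other enzymes to supply most of 2,000 cpm.

I would report residual CK2 activity as about 10% of wild type (2,000/20,000), specified as peptide kinase activity per microgram of lysate protein. That figure combines enzyme amount and catalytic performance, and phosphorylation of individual sites in living cells need not fall in proportion.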